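About 0.6 mL of polymer solution, dispersed in 30 mL of water, can harden into particles with micron-wide pores. Double that volume and the pores shrink or vanish, possibly because slower hardening lets the pore-forming ingredient escape. A trend that holds at low settings can reverse at higher ones.

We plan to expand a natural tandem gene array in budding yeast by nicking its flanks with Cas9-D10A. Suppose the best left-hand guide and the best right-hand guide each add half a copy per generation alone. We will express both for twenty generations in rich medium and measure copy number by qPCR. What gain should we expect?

Simple addition says twenty copies, but that extends a trend into untested territory. Nicking stands in for polymer solution, and new repeats for pores. The shared pattern suggests that twenty is too high. Two strong nicks can indeed deliver less than their sum, or nothing, possibly because simultaneous breaks disrupt repair. With few pairs tested, no exact forecast is justified.

The particles need one ratio adjusted, whereas the array has two sides, and only one should be eased. Retain a strong guide and find an opposite one that adds about 0.2 copies per generation alone at that site. Such pairs can reach two to three times their summed rates. Even an almost idle partner can help, so test one too, and keep the pair with the largest absolute gain.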